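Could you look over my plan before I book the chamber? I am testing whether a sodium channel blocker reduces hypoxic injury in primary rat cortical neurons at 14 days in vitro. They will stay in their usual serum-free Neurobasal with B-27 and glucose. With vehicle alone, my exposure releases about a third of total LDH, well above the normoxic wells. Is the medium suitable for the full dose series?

Yes, keep your medium. Lack of serum is a concern in proliferating neuroblastoma cells, where withdrawal can prevent hypoxic injury, apparently by reducing ATP spent on translation. Even that rests on one line, with mixed results in other cells. Yours are primary neurons in their normal medium, and they already show clear, partial damage.

Run blocker and vehicle under both hypoxia and normoxia, subtract medium blanks, and express LDH relative to matched Triton-lysed wells. Confirm in each preparation that hypoxic vehicle wells still exceed their controls, then compare doses as usual.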